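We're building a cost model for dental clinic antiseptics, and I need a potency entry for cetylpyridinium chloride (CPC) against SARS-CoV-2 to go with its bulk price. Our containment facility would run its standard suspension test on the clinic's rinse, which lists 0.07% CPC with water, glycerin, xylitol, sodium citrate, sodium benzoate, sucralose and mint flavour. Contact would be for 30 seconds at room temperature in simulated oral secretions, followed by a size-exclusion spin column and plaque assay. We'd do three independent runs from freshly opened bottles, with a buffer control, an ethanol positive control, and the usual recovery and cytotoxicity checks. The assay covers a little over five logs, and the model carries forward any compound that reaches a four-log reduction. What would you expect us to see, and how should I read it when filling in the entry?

I would expect clear inactivation, but with a real risk that this rinse stops at around two to three logs and misses your cutoff. Freely available CPC at 0.07%, about 2 mM, could plausibly disrupt enough viral envelopes to exceed four logs in 30 seconds. The label, however, tells you only the total amount present.

CPC is a cationic surfactant, and it has other partners in that bottle. Benzoate can pair with it and promote micelle formation, citrate can associate with its charged head group, and mint oils can hold it in mixed aggregates. Even 0.1% sodium benzoate would be about 7 mM, a severalfold excess. The rinse could remain clear while delivering less CPC to the virus. I cannot predict the size of that effect from an ingredient list, and flavour components could also add some activity. Glycerin and the sweeteners are unlikely to matter much.

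Proteins and mucin in the simulated secretions will take up more CPC, but that is a fair demand on an oral antiseptic. Virus lost on the column or damage to the assay cells should show in your recovery and cytotoxicity checks, and prompt separation limits killing beyond 30 seconds. None of those controls distinguishes CPC from its formulation, however. Three fresh bottles could agree closely and still lead you to discard a useful compound, because you would be pairing the price of bulk CPC with the potency of one product.

Add one arm of 0.07% CPC in water to the same three runs, handled exactly like the rinse, and use that result for the entry and the four-log decision. Record it with its concentration, contact time and organic load, as a lower bound if no plaques remain. If plain CPC passes and the rinse falls short, carry CPC forward and attribute the shortfall to the formulation.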